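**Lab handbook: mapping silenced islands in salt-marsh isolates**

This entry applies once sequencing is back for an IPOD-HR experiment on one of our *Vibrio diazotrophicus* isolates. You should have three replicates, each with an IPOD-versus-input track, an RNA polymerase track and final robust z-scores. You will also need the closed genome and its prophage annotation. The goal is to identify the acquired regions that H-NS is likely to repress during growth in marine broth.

1. **Call positive domains.** Smooth at 256 and 512 bp to reduce noise. Start where the 512 bp median over 1,024 bp or more tops the 256 bp track's 90th percentile. Extend while it stays above, never crossing zero.
2. **Negate the scores, reset the threshold and call again.** This step matters most, because silencer complexes can be lost from the interphase. In *V. cholerae*, AT-rich foreign DNA overlapping H-NS sites often runs negative, whereas positive domains favor GC-richer metabolic genes. Relaxing step 1 cannot recover negative domains.
3. **Confirm each trough before polymerase subtraction.** Use IPOD versus input, since the subtraction can manufacture troughs at strongly expressed genes.
4. **Demand low transcription, replicate agreement and good unique input coverage.** These remove active regions, noise and mapping gaps.
5. **Characterize each class separately.** Compare AT content and prophage overlap with shuffled intervals of equal length. Filtering on composition first would bias the answer.
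6. **Report both classes as candidates.** Negative domains are the likelier H-NS territory, but confirming that in your isolate takes binding or deletion data.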